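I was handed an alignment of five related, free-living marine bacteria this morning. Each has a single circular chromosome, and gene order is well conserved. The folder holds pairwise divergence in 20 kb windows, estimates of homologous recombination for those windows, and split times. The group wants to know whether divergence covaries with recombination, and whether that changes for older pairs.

Do I need to set any windows aside? On linear chromosomes, ends that recombine heavily and diverge quickly can make the overall covariance positive while the interior's is negative and falling with time. These chromosomes are circles, so there are no ends to remove, and a middle half would be arbitrary. I will use every window, compute each pair's covariance, and plot it against split time. Evidence on the direction of such trends is mixed, so I will check ours by resampling the same blocks across all pairs.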